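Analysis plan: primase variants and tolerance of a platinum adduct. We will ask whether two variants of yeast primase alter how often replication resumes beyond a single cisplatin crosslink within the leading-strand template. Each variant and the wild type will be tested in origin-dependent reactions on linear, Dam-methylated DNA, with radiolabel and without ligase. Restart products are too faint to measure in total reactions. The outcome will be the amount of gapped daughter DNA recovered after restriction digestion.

The cutting window will be calibrated for each primase, using unique sites for three duplex-specific enzymes staggered from about 20 to 85 nucleotides beyond the adduct. Lagging-strand daughters can survive the nearest cut, so relying on it could make a change in lagging-strand synthesis look like altered restart. Re-priming gaps can extend past all three sites.

1. The template will carry 2 kb between an origin-proximal trimming site and the adduct, and 5 kb beyond it. The long distal arm makes daughters unwound without restart run ahead of full-length DNA.

2. Products will be trimmed to remove variation in leading-strand start position, and full-length DNA will be electroeluted from a native gel.

3. Aliquots will receive DpnI, which removes unreplicated DNA, together with the nearest one, two or three enzymes.

4. Each digest will be resolved in native and then denaturing dimensions. Restart will be scored only where the resistant full-length band contains both a 2 kb stalled strand and a strand of 5 kb minus the gap. Okazaki fragments of a few hundred nucleotides will indicate contamination. Cleavage at a distant site will not count as confirmation, because lagging-strand daughters are duplex there.

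5. We will identify the shortest window that clears Okazaki signal while retaining both leading strands for each primase, and compare variants using the widest of these windows.

6. Both strands must be absent with undamaged template and without an essential firing factor. The latter control excludes replication-independent labelling.

Salt and polymerase delta will be held constant. Reduced salt with polymerase delta present may lessen contamination, although the cause is unknown. That observation and the distances are qualitative and come from one system.

Recoveries will be reported as lower bounds. A variant that primes closer to the adduct would lose signal without restarting less often, so any decrease will prompt recalibration before interpretation.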